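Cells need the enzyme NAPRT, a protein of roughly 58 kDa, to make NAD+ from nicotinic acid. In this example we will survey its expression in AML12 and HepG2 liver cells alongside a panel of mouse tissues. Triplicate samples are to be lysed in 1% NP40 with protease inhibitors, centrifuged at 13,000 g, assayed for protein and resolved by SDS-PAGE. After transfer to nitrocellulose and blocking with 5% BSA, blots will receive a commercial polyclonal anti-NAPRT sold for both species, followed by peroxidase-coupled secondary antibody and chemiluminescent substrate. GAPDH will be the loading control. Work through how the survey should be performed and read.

NAPRT is a soluble enzyme, so it should stay in your NP40 supernatant. As a rough estimate, if it makes up 0.01 to 0.1% of the protein in an expressing sample, a 20 µg lane holds 2 to 20 ng. That is comfortably detectable by chemiluminescence and far below the few micrograms that nitrocellulose can bind in one band.

A polyclonal could recognise something else, but to mislead you that protein would have to run within a few kilodaltons of 58 and give comparable signal. The obvious neighbours in tissue are albumin at about 66 kDa and IgG heavy chain at about 50 kDa. A 10% gel should separate both, and a rabbit primary with a cross-adsorbed secondary should largely ignore mouse IgG. An exactly comigrating band is possible, but nothing here makes it likely. Only a faint or unexpected band would need knockdown confirmation.

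GAPDH is far more abundant, at roughly 0.1 to 1 µg per lane, so it will saturate well before NAPRT. It is also several times richer in skeletal muscle than in many other tissues. That could distort modest differences in normalised signal, but would not turn a strong NAPRT band into an absent one.

Run the survey as planned, loading about 20 µg per lane with mouse liver on every gel as a shared positive reference. Include a secondary-only blot, check transfer with Ponceau, and expose NAPRT and GAPDH separately within their linear ranges. Use GAPDH to check loading among replicates and total protein to compare tissues. Read a clean band near 58 kDa as NAPRT, expecting strong signal in liver and kidney, and report a blank lane as below detection. Keep the AML12 and HepG2 comparison qualitative, because the antibody may bind the mouse and human proteins unequally.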